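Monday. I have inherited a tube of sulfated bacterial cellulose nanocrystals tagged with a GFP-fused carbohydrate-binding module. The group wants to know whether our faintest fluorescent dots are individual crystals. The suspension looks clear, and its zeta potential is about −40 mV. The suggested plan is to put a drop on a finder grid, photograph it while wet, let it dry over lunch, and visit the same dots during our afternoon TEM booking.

The grid dries between the two pictures, and that worries me. Retreating water drags crystals into clumps, however stable their charge keeps them in suspension, so my map would be obsolete. Drying first would dim the GFP. I'll mix 0.002 mg/mL crystals with an equal mass of 2% gelatin, warm at 45 °C for 15 minutes, cool, apply 5 µL for 2 minutes, and blot. At 1%, gelatin keeps them separate, bright and stationary without hiding them in TEM. Then I'll photograph promptly, dry without washing or staining, and check that neighboring dots match.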